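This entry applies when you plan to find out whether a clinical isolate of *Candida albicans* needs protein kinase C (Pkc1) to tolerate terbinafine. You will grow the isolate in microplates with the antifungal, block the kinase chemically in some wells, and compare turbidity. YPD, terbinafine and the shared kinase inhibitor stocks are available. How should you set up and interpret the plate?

1. **Choose staurosporine as the inhibitor.** The more selective cercosporamide can give a false negative. In one clinical isolate in YPD, it enhances fluconazole and fenpropimorph but not terbinafine, whereas staurosporine enhances all three. Pkc1 does matter for terbinafine tolerance in laboratory strains, which become hypersensitive when *PKC1* is deleted.

2. **Prepare four conditions in YPD.** Use vehicle, 37.5 ng/mL staurosporine, 2 µg/mL terbinafine, and both compounds. The inhibitor-only wells separate toxicity from sensitization. These doses come from that one isolate, so check that each compound alone leaves most of your strain's growth intact.

3. **Read optical density at 600 nm after 48 hours at 30°C.** Divide each terbinafine reading by its matching terbinafine-free reading to allow for the inhibitor's own effect. A smaller fraction with staurosporine indicates enhancement.

4. **Do not exclude Pkc1 on a cercosporamide negative.** A successful fluconazole control shows only that the inhibitor works with fluconazole.

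5. **Finish with genetics.** Staurosporine inhibits many kinases, so record enhancement as support. For firm attribution, delete and restore *PKC1* in your isolate.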